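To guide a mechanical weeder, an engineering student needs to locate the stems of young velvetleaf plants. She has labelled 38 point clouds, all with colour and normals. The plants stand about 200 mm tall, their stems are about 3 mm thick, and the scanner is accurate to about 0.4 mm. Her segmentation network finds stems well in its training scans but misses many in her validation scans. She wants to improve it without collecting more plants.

The usual approach is to jitter training points by about the scanner's 0.4 mm error, but this hardly changes the plants and may leave overfitting untouched.

**1. Which strengths should she try?**

She should try standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 of plant height, equivalent to 0, 4, 8, 16 and 24 mm. After scaling to unit height and computing normals, she adds independent, unclipped Gaussian noise to every coordinate whenever a training cloud loads. Everything else, including evaluation data, stays unchanged.

**2. How could scattering a 3 mm stem by 16 mm help?**

Its shape disappears, but its colours and normals survive. The network probably turns to those when it cannot memorise locations, and stem F1 can rise by roughly 0.15. Without those intact features, the same noise might hurt.

**3. How will she know whether it works for velvetleaf?**

Evidence across species is thin, so she averages validation stem F1 over several seeds, extending the range until it flattens. She picks a plateau value, checks that held-out loss no longer climbs, and confirms on reserved plants.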